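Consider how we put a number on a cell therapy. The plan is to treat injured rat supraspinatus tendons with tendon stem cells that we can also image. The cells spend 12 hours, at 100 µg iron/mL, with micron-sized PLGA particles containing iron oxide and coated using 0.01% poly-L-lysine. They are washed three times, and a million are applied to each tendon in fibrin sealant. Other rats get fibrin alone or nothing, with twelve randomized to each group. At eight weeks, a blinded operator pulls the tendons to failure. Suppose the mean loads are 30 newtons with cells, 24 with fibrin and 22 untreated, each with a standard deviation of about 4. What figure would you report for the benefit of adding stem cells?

We first need the comparison that matches the question. The cells arrive in fibrin, so the 8 newton gap between cell-treated and untreated tendons includes whatever the sealant contributes. Subtracting the fibrin group instead gives 30 minus 24, or 6 newtons.

We might wonder about the imaging particles, since only the cell group receives them. To explain the gain, they would have to strengthen the tendon substantially themselves. Washing removes most free particles, and at a rough estimate of tens of picograms per cell, a million cells carry only tens of micrograms of iron, with a similarly tiny quantity of polymer. That provides no meaningful mechanical reinforcement, and we have little reason to expect it to improve healing by a quarter. If heavy labelling affected the cells, it would more probably impair them and shrink the benefit.

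Next we put an uncertainty on the difference. With twelve rats per group and a standard deviation of 4, its standard error is 4 times the square root of 2/12, or about 1.6 newtons. Multiplying by a t value of about 2.07 gives a margin of 3.4 newtons. Randomization and blinded testing let us read the difference as a treatment effect.

We would report that adding the labelled stem cells increased failure load at eight weeks by 6 newtons, or 25% over fibrin alone, with a 95% confidence interval of about 2.6 to 9.4 newtons.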